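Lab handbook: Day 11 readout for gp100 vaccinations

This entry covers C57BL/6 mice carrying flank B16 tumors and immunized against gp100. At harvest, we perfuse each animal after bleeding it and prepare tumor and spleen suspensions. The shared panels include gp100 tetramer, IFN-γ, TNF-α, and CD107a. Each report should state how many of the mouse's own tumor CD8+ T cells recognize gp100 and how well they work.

1. Split every sample between tetramer staining and five hours with 1 µg/mL peptide, adding brefeldin A after one hour. Strong stimulation reveals impaired cells that tetramer misses.
2. Report both background-subtracted frequencies, never IFN-γ over tetramer as "percent functional." Tumor cells may lose detectable binding more often than cytokine production.
3. Compare tetramer/IFN-γ ratios within each mouse, because supporting evidence is limited. Below one in tumor and around one in blood suggests undercounting.
4. Compare peptide titrations, IFN-γ brightness, and CD107a with spleen, because even feeble responders score positive.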